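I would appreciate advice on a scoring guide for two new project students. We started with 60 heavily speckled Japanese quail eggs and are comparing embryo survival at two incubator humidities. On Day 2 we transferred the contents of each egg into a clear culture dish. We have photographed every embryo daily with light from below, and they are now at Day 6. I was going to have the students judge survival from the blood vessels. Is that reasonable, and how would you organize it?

Yes, score the vessels. They are a poor requirement when beginners read photographs taken through a speckled or pigmented shell, since the markings can hide them and living embryos get called dead. For intact eggs like that, I would suggest the sharpness of the air-cell boundary. Your embryos are in clear dishes, with no shell between them and the camera, so the circulation is in plain view.

1. Assemble example photographs of living and dead embryos for each day. Keep the lighting and magnification constant for the remaining sessions, and keep time outside the incubator short.

2. Code the files so that the students cannot tell which humidity an embryo received. Keep each embryo's pictures in date order so that they can judge growth.

3. Have them mark an embryo alive when it has a red, finely branched network and has grown since the previous day. They should mark it dead when the network has drained or broken up, or blood has pooled in a ring or patches, and growth has stopped. Glare, condensation, or poor focus makes a picture unreadable.

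4. Allow an uncertain score for the earliest pictures, when the network is still forming. An embryo that is clearly alive later was alive then too.

5. Let both students practice on a few images outside the example set, then score everything independently. Calculate kappa between them and review their disagreements yourself.

6. Before discarding a culture, look for a heartbeat and blood flow under a dissecting microscope while the dish is still warm. A still photograph can make a very recent death look like life.

7. Record the last day alive and the first day dead for each embryo, and compare survival between the humidity groups from those intervals. Note yolks damaged during transfer separately, applying the same rule to both groups, so that handling losses are not attributed to humidity.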